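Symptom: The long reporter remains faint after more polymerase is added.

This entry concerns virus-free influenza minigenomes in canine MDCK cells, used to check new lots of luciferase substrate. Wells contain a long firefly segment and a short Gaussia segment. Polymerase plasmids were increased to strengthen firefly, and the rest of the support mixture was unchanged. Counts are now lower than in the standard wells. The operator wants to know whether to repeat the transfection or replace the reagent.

Likely cause: The mixture itself may be responsible. Raising polymerase without nucleoprotein (NP) can cut expression, with the longer reporter losing most. The normalised ratio may nevertheless improve. Relative NP scarcity is a plausible but unconfirmed explanation.

Check: If parallel standard wells read normally with the same substrate and replicates agree, do not assume technical failure. A control expressed independently of viral polymerase gives further assurance. Gaussia does not qualify, because it responds to the mixture.

Remedy:

1. Compare the standard mixture with added NP, added polymerase and a proportional increase of all four plasmids, at fixed total DNA. The last is most promising, even when NP alone has no effect.
2. Run each with one reporter at a time and with both.
3. Express raw counts relative to matching standard wells.
4. Calculate R by dividing firefly/Gaussia in two-reporter wells by firefly/Gaussia from one-reporter wells. Disregard it if firefly is near background.
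5. Adopt a mixture only when raw firefly rises in two-reporter wells, whatever R does.

Replicate this locally, because cell type can change the response.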